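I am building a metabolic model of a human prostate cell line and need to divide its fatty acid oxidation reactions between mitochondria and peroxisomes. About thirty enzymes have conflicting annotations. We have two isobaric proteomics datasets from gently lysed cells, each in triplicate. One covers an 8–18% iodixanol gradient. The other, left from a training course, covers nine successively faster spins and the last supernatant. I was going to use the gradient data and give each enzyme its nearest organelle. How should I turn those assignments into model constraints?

Check which dataset separates the two organelles before constraining anything, because a misplaced enzyme sends flux through the wrong compartment. Your pellet series may be better. Equilibrium gradients sort by density, and these organelles can band close together in 8–18% iodixanol. Pelleting also depends on diameter squared, so the larger size of mitochondria probably helps produce distinct profiles from impure fractions.

1. Scale each protein's profile to sum to one within each replicate.
2. In both datasets, divide the mean Euclidean distance between the two marker sets by the mean within each set. Favour the dataset whose ratios lie further above one. This check matters because the evidence is limited and laboratories disagree; denser gradients work well on prefractionated mouse liver.
3. Score the likely weak pairs for pelleting: peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion. Check endosomes against peroxisomes too.
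4. Merge unresolved classes, classify, and inspect cross-validated marker F1 scores.
5. Restrict a reaction to one compartment only when its enzyme is confidently assigned. For the rest, run the model with each location and with both.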